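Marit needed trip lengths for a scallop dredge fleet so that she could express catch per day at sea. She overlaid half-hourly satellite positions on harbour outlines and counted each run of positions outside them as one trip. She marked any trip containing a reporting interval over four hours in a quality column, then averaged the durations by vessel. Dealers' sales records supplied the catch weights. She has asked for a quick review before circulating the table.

The table should wait, because Marit's rule sees a harbour visit only when a position arrives from inside the outline. Even with compulsory reporting, something like an eighth of trips can lack one at the start or finish. A wholly silent visit joins two trips and the dock time between them, which can more than double a duration and depress catch per day. Her quality column leaves those durations wrong.

She should first tabulate where the gaps fall. If they are negligible near harbours, her splits stand. Otherwise, she should subtract from each gap the time needed to steam from the last position to the harbour and out to the next position. An inbound disappearance, an outbound reappearance and enough time left for a stop indicate a call. Each harbour needs its own thresholds, tuned on known trips.

Next she should match the sales records by vessel, date and fishing area, rejecting unreachable ports. Finally, she should set each boundary from travel time to the dock, since cutting at a gap's midpoint counts mooring as sea time.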